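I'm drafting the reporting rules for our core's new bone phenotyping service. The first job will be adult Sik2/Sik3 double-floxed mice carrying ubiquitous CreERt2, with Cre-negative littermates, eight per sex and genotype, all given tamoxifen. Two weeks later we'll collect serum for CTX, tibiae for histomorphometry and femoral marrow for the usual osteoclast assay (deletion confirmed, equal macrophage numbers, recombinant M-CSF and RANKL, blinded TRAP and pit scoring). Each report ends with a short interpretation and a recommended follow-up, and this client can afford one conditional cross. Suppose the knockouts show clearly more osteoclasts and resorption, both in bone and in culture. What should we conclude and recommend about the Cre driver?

We start with the tempting reading: more osteoclasts in bone and in culture means an osteoclast-intrinsic effect, so we recommend a myeloid Cre. Tamoxifen is matched, deletion is confirmed and scoring is blind. Cre itself is unmatched, but its toxicity is an unlikely explanation for a clear gain in both settings. We can accept the phenotype and ask which cells cause it.

Our deletion is ubiquitous. PTH normally acts in osteoblasts and osteocytes partly by inhibiting SIK2 and SIK3, which raises RANKL. Losing both kinases there should mimic sustained PTH signalling, so we can explain the CTX and histomorphometry without any defect in osteoclasts themselves.

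Does the culture exclude that? Recombinant cytokines remove the need for stromal support, and equal plating corrects for macrophage yield. But our cells spent two weeks in a knockout animal, probably in RANKL-rich, heavily remodelled marrow. Equal macrophage numbers need not contain equal proportions of primed osteoclast precursors. Expansion in M-CSF should erase short-lived signals, but differences in precursor composition or commitment may persist. The culture therefore makes an intrinsic contribution more plausible, while leaving room for both results to originate in the osteoblast lineage. How much priming survives is a guess, but with such a strong alternative mechanism, we shouldn't stake the only cross on its disappearing.

We can separate these cheaply. We take marrow macrophages from Cre-positive and Cre-negative floxed mice that have never received tamoxifen, treat both with 4-hydroxytamoxifen in the dish, confirm deletion and repeat the assay. If the excess returns, we have an intrinsic effect whose importance in bone is worth testing with LysM-Cre. If it vanishes, we favour an osteoblast/osteocyte driver such as Dmp1-Cre.

Our report should conclude that global deletion increases osteoclast formation and resorption, with the responsible lineage unresolved, and recommend deletion in culture before choosing the driver. Going straight to a myeloid Cre carries a real risk of spending the client's one cross on the wrong cells.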